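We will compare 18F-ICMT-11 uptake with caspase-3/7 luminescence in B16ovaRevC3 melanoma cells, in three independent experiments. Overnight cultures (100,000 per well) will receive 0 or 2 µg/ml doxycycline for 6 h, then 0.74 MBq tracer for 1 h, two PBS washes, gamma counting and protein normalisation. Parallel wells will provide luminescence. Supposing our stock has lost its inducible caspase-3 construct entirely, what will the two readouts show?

In this line, doxycycline causes death by inducing a constitutively active caspase-3. ICMT-11 binds activated caspase-3/7, and the luminescence assay measures substrate cleavage by the same enzymes. Without the construct, the intended source of both increases is gone, so any difference between wells would have to come from doxycycline itself or from handling.

Doxycycline can inhibit mitochondrial translation and cause apoptosis through endogenous caspases, an effect that the untreated control would not cancel. However, 2 µg/ml is only about 4 µM, an ordinary induction dose, and exposure lasts six to seven hours. Appreciable killing generally needs considerably higher concentrations or days of treatment. Direct interference with luciferase or tracer binding is also unlikely to be substantial at this concentration.

The tracer signal additionally includes nonspecific retention in cells and residue left after two washes. Dividing by protein would not cancel a fixed residue if treated wells lost cells, and washing could remove apoptotic cells that the luminescence assay still detects. Both distortions require a difference in death or attachment between the groups. Here the wells begin with equal cell numbers, receive the same activity and have no induced death, so background and protein content should match closely. Spontaneous apoptosis will likewise contribute about equally to both.

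Both readouts should therefore remain at baseline, with treated-to-untreated ratios near 1 for tracer uptake per milligram of protein and for caspase-3/7 luminescence across the three experiments. Neither signal will be zero, because nonspecific tracer retention and basal caspase activity persist. The flat luminescence would show that caspase activation had failed, so the flat uptake would say nothing against the tracer. Confirming construct loss as the cause would take PCR for the transgene or comparison with an earlier, responsive stock.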